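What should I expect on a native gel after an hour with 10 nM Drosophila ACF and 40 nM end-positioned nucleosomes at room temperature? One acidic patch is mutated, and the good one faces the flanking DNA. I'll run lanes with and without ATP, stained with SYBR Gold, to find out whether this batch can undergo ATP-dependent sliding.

**Best answer:** You are giving a damaged substrate one short chance to perform, which can shortchange anything slow. Touch-insensitive worms, for instance, start late because they clump after washing, so timed assays probably underrate their attraction to odors.

A cutoff only misleads, though, if your answer depends on what comes afterward. At your enzyme ratio, these nucleosomes center early and continue toward the far end overnight or over days. Someone seeking their final position would be fooled. You are asking whether they slide at all, and the first shift settles that, whatever follows.

Keep your one-hour assay. With a working batch, expect a higher, slower-migrating band with ATP and the starting band without it, and score that difference as sliding.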